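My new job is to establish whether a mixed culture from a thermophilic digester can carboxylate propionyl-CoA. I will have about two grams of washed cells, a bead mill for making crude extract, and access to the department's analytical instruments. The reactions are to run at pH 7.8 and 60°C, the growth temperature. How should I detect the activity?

Whatever the enzyme makes will sit in a warm, complicated mixture until I stop the reaction. Chemistry doesn't halt at the step that interests me, so the first product tends to be underrepresented and its remains overrepresented. Even chilled cattle blood changes like this: its neutrophils start dying within hours, and a late assay understates what the animal had.

My short-lived item would be methylmalonyl-CoA. Blood can be processed sooner, but I can't skip the incubation. If I measured only the thioester, I might declare a capable culture inactive.

In hot crude extract, that thioester can hydrolyze faster than it builds up, without ever entering downstream metabolism, so succinate is no safe substitute. For this community I only suspect it. Following a spike of authentic thioester in extract at 60°C should settle whether it lasts and what it becomes.

I'll look first for [¹³C]methylmalonate, using 1 mM propionyl-CoA, 40 mM [¹³C]bicarbonate, and 5 mM each of ATP, MgCl₂ and dithioerythritol. Samples stopped at 0, 5 and 10 minutes will be dried under nitrogen and treated with MTBSTFA for GC-MS. I want excess label at m/z 290 that grows with time and needs both ATP and propionyl-CoA.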